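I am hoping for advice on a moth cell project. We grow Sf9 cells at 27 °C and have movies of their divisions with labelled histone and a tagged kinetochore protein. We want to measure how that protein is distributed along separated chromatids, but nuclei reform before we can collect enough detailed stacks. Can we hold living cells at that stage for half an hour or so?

Try proteasome inhibition with MG132, and devote your first session to measuring its lag. Pipetting at separation only works if the drug acts before the remaining cyclin B is lost. Human RPE1 and U2OS cells can be treated then or 1–2 minutes sooner. Fly S2 cells, on limited evidence, must be treated about 30–60 minutes ahead. I would assume neither timing for Sf9.

At 27 °C, mark many untreated metaphases and image them once. Add 20 µM MG132 as a starting dose, keep it present and record all positions every five minutes for at least two hours.

For each cell, subtract addition time from onset time and plot the outcome against that number. Look for an interval in which sisters separate but stay condensed long after controls reform nuclei. If it is near zero, treat single cells at onset. Otherwise, treat the whole cohort and collect stacks from those separating within it.

Take your stacks before the chromatids rearrange, and check the distribution in untreated anaphases, since Cdk1 remains active during the hold.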